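**Locating the source of peptidergic axons by nerve ligation**

Ligation helps show whether immunostained axons have central or peripheral cell bodies. In living Aplysia californica at 14-16°C, a tie that effectively severs the esophageal nerve reduces Aplysia cholecystokinin (apCCK) staining on the ganglion side after three days. The gut side shows no detectable loss or buildup, so looking only for accumulation beside the tie misses the signal. Fixing early can also miss it: from bench experience, expect no change at one day and inconsistent results at two.

Some gut neurons containing apCCK send axons into this nerve, and the fading side is the one disconnected from those cell bodies. This points to a peripheral origin for most stained axons, though some could be central. Degeneration may explain the fading, but this has not been shown.

Anesthetize with 333 mM MgCl2. The dissection dose is about 50% of body weight; a separate surgical dose is not established. Keep the body in cooled, aerated artificial seawater and make a 1-1.5 cm incision in or just above the foot. Tie one esophageal nerve with 6-0 silk halfway between the buccal ganglion and the first branches, expecting the tie to effectively sever it. Leave the opposite nerve intact. Close with 2-0 sutures and cyanoacrylate.

Wait three days, then re-anesthetize. Fix both nerves with the attached ganglion overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M Na2HPO4. For apCCK, a workable whole-mount stain uses a custom affinity-purified primary antibody at 1:5000 for 4-7 days and secondary at 1:500 for 2-3 days, at room temperature.

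Compare mean pixel intensity on each side of the tie with the intact nerve at identical imaging settings:

- If one side fades, backfill toward the other to confirm the source.
- If one side brightens, suspect cell bodies there and backfill.
- If nothing changes, try waiting longer.
- If both fade, consider injury or mixed origins and rely on backfills.

A workable backfill holds the cut nerve end in 5% biocytin in water for 48 hours at 4°C, followed by immunostaining to find double-labeled cell bodies. Use several preparations, since any one may show none.

Whether this timing and pattern hold for other peptides or nerves, axons of central origin, or ties that block transport without severing is not established. In those cases, looking for buildup remains reasonable alongside looking for loss. Start at three days and add a later time point. If you cannot run the ligation comparison, locate the source by backfilling and immunostaining.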